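Two days after a course of gene-deleting injections, a mouse testis can be full of sperm precursors lacking an essential protein. Several days later those cells are dead, and survivors that escaped deletion make the treatment seem ineffective.

In isolated kidney tubules, the enzyme trypsin raises a sodium current within minutes. The rise then ebbs, probably through channel degradation, so a slow experimenter records too little activation. Both effects have a window that can close before measurement.

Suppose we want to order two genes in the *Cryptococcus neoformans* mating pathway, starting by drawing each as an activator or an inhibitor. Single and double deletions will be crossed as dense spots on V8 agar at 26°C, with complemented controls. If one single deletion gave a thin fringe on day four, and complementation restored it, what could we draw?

| Part | Testis | Tubule | Cross |
|---|---|---|---|
| Trigger | Deletion | Trypsin | Mixing |
| Early event | Protein loss | Current rise | Possible burst of filaments |
| Late view | Escaped cells | Reduced current | Thin fringe |

We could link the gene to the phenotype, but an activating arrow might be backwards. Losing a repressor can bring filaments by about 8 hours and still leave a thin fringe, probably because the response ends prematurely. Evidence across labs is inconsistent, so check before drawing.

Unlike the other cases, this one also calls for lowering cell density. Spread diluted, count-matched mixtures thinly on moist V8 slides, and score the sparse interior at 8–9, 18 and 44 hours. Draw an inhibitor if the deletion's filaments are earlier and more numerous, and an activator if they are later and fewer.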